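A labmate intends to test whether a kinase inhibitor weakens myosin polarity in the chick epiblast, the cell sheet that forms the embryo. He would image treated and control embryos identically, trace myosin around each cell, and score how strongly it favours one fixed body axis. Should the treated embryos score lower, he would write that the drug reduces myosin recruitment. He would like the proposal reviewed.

His score equals A·cos(2δ), where A is polarity strength and δ is its angle from the axis, so turning polarity by 30° halves it. In the early Drosophila germband, alignment differences exaggerate the gap between normal and twist mutant embryos, though findings vary among labs. If chick cells behave similarly, which isn't established, he could mistake reorientation for lost myosin.

He should fit intensity around each cell to c + A·cos(2(θ − δ)), with θ measured from that axis and c the baseline. Have him compare A, its rate of change and |δ| across embryos before mentioning recruitment.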